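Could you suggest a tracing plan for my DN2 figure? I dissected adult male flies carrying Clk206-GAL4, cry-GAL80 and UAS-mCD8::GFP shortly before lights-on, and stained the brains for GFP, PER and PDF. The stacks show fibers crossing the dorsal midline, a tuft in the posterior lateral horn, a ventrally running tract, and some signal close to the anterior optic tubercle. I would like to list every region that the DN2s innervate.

A list made straight from those stacks would probably credit DN2s with their neighbors' branches. Although s-LNvs and DN1as express CRY, both can stay labeled in this genotype, probably because the balance of GAL80 and GAL4 differs among cells. Your tuft and ventral tract may well be theirs.

1. Write down every cell type labeled by Clk206-GAL4 alone. Delete a type only when your counterstained brains show that it lacks GFP. A dark fifth LN tells you nothing about the other groups.

2. Identify the green somata in each brain by position and PER. Adding a CRY stain would not settle their identity, since one DN2 can be weakly positive.

3. Trace the unwanted cells first. The s-LNv fibers contain PDF, rise from the accessory medulla and end near the DN2 somata. The two DN1as lie anteriorly in the dorsal brain, branch in the posterior lateral horn and around the calyx, and descend beside the s-LNv tract. Their descending fiber is often invisible, so you cannot dismiss them because it is missing.

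4. Give the remainder provisionally to DN2s. Expect a branch across the dorsal midline and another running forward around the superior lateral protocerebrum. Leave inseparable stretches unassigned, including the forward loop if DN1ps or large DN3s that share it are labeled.

5. Repeat the anatomy with an independent, narrower driver, and identify its labeled somata too. A specific split-GAL4 may be weak enough to need 20xUAS-6xGFP. Clk9M-GAL4 with Pdf-GAL80 is another option, though it usually shows only one DN2 and sometimes includes DN1as.

Look hardest at the endpoints in that last step. Mixed labeling can make DN2s appear to enter the tubercle, whereas their fibers stop short of it in cleaner lines. List a region as a DN2 target only once it is confirmed.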